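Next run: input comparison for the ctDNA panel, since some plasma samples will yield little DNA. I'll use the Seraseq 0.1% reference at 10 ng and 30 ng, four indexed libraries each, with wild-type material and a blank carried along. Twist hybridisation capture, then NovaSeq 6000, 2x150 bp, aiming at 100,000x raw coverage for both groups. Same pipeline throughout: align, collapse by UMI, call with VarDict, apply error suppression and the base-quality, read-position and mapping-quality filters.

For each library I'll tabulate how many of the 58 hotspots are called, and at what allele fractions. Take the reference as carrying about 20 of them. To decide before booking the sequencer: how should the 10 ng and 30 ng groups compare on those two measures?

UMI collapsing reduces reads to the original molecules, so at 100,000x the input sets the sensitivity. Ten nanograms holds about 3,000 haploid genomes and 30 ng about 9,000, giving on average three and nine mutant copies per site. Assuming roughly 40% recovery, that leaves depths near 1,200x and 3,600x, with about 1.2 and 3.6 mutant molecules.

Could surviving errors rival so few molecules? They would need to approach one in 1,000, whereas consensus calling with suppression and filtering should leave a particular substitution at roughly one in 100,000. That is about 0.04 false molecules per site even at 30 ng. With two supporting molecules required, it means well under one false call per library, too few to affect the comparison. The wild-type material will show any unusually noisy site.

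The 30 ng libraries should therefore call clearly more hotspots. With a two-molecule threshold, Poisson sampling gives roughly 15–19 of the 20 at 30 ng and 5–9 at 10 ng, depending on recovery. The missed sites will vary between the 10 ng replicates, and the other 38 hotspots should be essentially negative in both groups.

Allele fractions at 30 ng should centre near 0.1%, mostly around 0.05–0.2%. Those called at 10 ng should read higher, roughly 0.15–0.3%, because two molecules in 1,200 is already 0.17% and only favourably sampled sites get called. The run can be booked as designed.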